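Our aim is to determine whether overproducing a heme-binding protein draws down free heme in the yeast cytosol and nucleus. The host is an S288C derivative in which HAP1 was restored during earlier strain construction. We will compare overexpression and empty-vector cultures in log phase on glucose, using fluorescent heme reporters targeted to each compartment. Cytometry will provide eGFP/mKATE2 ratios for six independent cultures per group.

We will use HS1 as the primary sensor, subject to a baseline check. Although M7A is conventional for S288C, its 20-50% occupancy depends on the HAP1 defect that our host no longer has. Repair lowers free heme in both compartments without making cells heme-deficient. With functional Hap1, cytosolic M7A is generally close to empty and could miss the predicted drawdown, while HS1 is expected to be about 70% loaded.

Before the comparison, we will confirm the repair and read both sensors in empty-vector cells. The 70% figure comes from sparse cytosolic data in W303, and HS1's advantage is inferred from that baseline. For each compartment, we will therefore commit to whichever sensor offers the greater possible decrease relative to culture-to-culture variation.

Every strain and reporter will have its own calibration, with R_empty taken after heme depletion and R_full after permeabilization and hemin saturation. The endpoint will be the group difference in occupancy, calculated from the ratio R as (R − R_empty)/(R_full − R_empty). Total heme will be assayed separately, since it need not follow the free pool.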